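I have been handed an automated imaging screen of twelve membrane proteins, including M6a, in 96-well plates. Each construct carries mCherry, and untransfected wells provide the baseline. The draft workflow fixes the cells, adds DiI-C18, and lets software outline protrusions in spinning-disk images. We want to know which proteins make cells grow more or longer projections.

I need to move the tracing to mCherry, in wells without DiI, and add a matching control. That means mCherry on a membrane protein that reaches the surface but makes no tubules. Untransfected cells offer nothing to trace, and free mCherry would barely show structures with so little cytoplasm.

My reason is that DiI can leave thin induced tubules partly or wholly unlabeled. The software stops where the signal stops, so a real hit could look ordinary even though every well received the same dye. Phalloidin would miss the actin-poor ends too.

Next I must find out whether we can fix at all. On a pilot plate, I will record mCherry counts and lengths before and after fixation, for candidates and control alike. Paraformaldehyde can shorten protrusions or roughly halve their number, and no comparison between channels in a fixed well would show that. If either readout drops, we screen live with brief, gentle exposures.

Should the software require a common stain, I will try NBD-C6-sphingomyelin, which fills tubules more completely and suits our red tags. Wells get 4% paraformaldehyde for 30–60 minutes, then 5 µM dye in PBS for 1–3 hours at room temperature, then a gentle, detergent-free rinse.

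The dye evidence is only qualitative and covers a single protein, so I will validate each construct by tracing both channels independently. I need stain count over tag count, and stained length over tagged length in matched tubules, with particular attention to the longest. A shortfall from one beyond repeat-tracing error means changing the label or optimizing and checking again.

For scoring, I will preset a 5 µm cutoff and start with about 30 cells per construct. I will export every length, tally loose fragments separately, and compare quick repeat frames for trembling. I will call the structures protrusions, since many could be retraction fibers.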